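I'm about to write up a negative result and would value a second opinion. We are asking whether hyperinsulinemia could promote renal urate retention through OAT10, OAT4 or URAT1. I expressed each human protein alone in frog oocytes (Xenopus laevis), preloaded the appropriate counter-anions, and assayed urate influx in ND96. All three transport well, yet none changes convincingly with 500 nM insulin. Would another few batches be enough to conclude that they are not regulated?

More batches could just reproduce a false negative. Responses through the oocyte's native insulin receptor can stay almost invisible at 2 mM K⁺, so change the medium first.

1. Make ND96 with its KCl omitted and NaCl raised to 98 mM. A high-K⁺ solution will not help.
2. Express and preload as before. Rinse into the new medium and use it throughout half an hour of insulin treatment (50 nM to 1 μM) and an hour of influx at 25°C, provided influx remains linear.
3. Keep a standard ND96 arm, and pair each arm with its own water-injected and hormone-free oocytes.
4. Report background-corrected fold changes and absolute gains for each buffer, because losing K⁺ may move the three baselines differently.
5. Confirm that Akt and ERK become phosphorylated, and that 50 μM LY294002 suppresses any stimulation relative to inhibitor alone.

I would expect OAT10 to respond while URAT1 and OAT4 stay flat, which would make those two negatives credible. Keep urate as the tracer, since OAT10 nicotinate uptake may not respond. A positive result shows a capacity for regulation, with its size in the kidney still unknown.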